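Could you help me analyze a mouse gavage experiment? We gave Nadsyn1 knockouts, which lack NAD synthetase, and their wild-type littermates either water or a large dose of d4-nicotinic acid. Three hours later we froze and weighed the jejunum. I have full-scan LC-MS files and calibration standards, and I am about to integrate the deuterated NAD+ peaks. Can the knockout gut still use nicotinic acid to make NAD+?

Integrate the unlabeled peak too, because it could hold nearly the whole response. Your tracer can become nicotinic acid riboside (NAR), and BST1 can swap its labeled base for endogenous nicotinamide. The resulting nicotinamide riboside (NR) is unlabeled and reaches NAD+ without the synthetase.

1. Quantify NAD+ M+0 through M+4 in pmol/mg, correcting for natural abundance, and sum them for each mouse.
2. Within each genotype, calculate Δ = mean(dosed) − mean(water), with confidence intervals, for total, unlabeled and labeled NAD+. Let Δtotal decide whether the dose expanded the pool.
3. Check the tracer in wild types. Expect mainly M+3, since redox cycling removes one deuterium.
4. Measure NAR, NR and nicotinamide isotopologues in the same extracts.

A positive Δtotal close to ΔM+0, with more labeled NAR and unlabeled NR, supports base exchange. Without those intermediate changes, slower NAD+ consumption could also explain it.

Evidence for this bypass is limited to high doses in mice. To credit BST1, you would need the rise to vanish when it is also deleted.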